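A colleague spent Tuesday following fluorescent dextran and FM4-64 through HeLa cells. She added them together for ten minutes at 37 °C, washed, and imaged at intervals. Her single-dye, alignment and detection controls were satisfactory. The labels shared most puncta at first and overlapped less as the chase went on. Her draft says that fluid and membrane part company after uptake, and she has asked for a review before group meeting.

Her reading is reasonable. Single-coloured endosomes after a quick warm pulse are suspect in walled cells, where the dyes may take unequal times to reach the membrane and should be loaded together on ice. HeLa cells are animal cells, with their membranes directly exposed to the medium, so there is no wall delay to correct and no reason here to repeat the work cold. She should plot, for each cell and chase time, the proportion of dextran puncta containing FM4-64, and present the decline as consistent with sorting.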